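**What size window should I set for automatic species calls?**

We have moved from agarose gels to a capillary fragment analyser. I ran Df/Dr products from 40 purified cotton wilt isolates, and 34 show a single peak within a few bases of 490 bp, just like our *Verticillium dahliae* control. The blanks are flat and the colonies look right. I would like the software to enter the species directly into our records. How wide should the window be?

Use the instrument's stated sizing tolerance, but have the software enter "presumptive *V. dahliae*; *G. nigrescens* not excluded". No window makes this peak a species identification.

Df/Dr can produce a 490 bp product from *Gibellulopsis nigrescens*, which also occurs on cotton and has similar morphology. *V. isaacii* and the A1/D1 lineage of *V. longisporum* can produce it as well. The mistake happens in the PCR tube, so better sizing does not remove it. Flat blanks and a good positive control say nothing about which other fungi amplify.

To reach a final name, work through these steps. The first two matter most.

1. Sequence an ITS1/ITS4 product from every isolate you want to name, including those with perfect peaks. Redo weak reads, and repurify cultures that prove mixed.
2. Make an alignment containing your reads and authenticated references for *G. nigrescens* and all ten *Verticillium* species. Cut it to a common length and infer a tree with bootstrap support, rooted on *Gibellulopsis*. Avoid naming by best database match, because genuine *V. dahliae* frequently hits entries called *V. longisporum*.
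3. Test with A1f/A1r, including a *V. longisporum* positive control. A 310 bp peak indicates that hybrid, whose A1/D3 lineage would pass as *V. dahliae* on ITS.
4. Change the record to *V. dahliae* once the isolate clusters with those references and is A1-negative in a valid run. Small ITS differences are acceptable. When a clean read contradicts the Df/Dr peak, follow the read.
5. Check the plates again. Microsclerotia fit *V. dahliae*, while *G. nigrescens* forms only chlamydospores, although resting structures can vanish in culture. For uncertain tree positions, add an actin or elongation factor 1-alpha sequence.

The cross-reaction rests on limited evidence, and its cause is unknown. Give known *G. nigrescens* DNA a well in your next run, if you have any, to see what your own setup does.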